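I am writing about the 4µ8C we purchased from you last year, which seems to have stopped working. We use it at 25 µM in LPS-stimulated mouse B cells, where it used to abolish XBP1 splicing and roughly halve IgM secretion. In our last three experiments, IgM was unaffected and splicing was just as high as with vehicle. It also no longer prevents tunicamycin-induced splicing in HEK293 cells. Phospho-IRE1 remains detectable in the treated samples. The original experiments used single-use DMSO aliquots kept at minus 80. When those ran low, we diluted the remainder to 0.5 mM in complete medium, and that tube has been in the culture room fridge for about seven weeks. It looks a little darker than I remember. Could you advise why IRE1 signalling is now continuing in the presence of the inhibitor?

The most likely explanation is that the 4µ8C has lost activity during seven weeks in complete medium. It inhibits IRE1 through a reactive aldehyde that binds a lysine in the RNase domain, and that aldehyde can also react with amino acids and serum proteins or oxidise. The darkening is consistent with this, and the failure in HEK293 cells points to the solution rather than your B cells.

Detectable phospho-IRE1 is expected even with fully active 4µ8C, which does not block the kinase. Please judge inhibition by XBP1 splicing.

Discard the refrigerated tube, as increasing the dose would only add more breakdown products. Dissolve fresh powder in anhydrous DMSO at 25 mM and store single-use aliquots at minus 80°C, protected from light. Dilute 1:1,000 into warm medium immediately before use, giving 25 µM and 0.1% DMSO. For B cell cultures lasting several days, renewing the compound daily is sensible.

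To confirm the cause before using more mice, pretreat HEK293 cells for one hour with vehicle or fresh 25 µM inhibitor, then add your usual tunicamycin dose for four hours and measure splicing. You can keep a little of the old solution for comparison. Fresh compound should block splicing almost completely, in which case the last three experiments should be repeated.

If material from your original purchase also fails when freshly prepared, try a new vial and send us the lot number, storage history and splicing results so that we can investigate.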